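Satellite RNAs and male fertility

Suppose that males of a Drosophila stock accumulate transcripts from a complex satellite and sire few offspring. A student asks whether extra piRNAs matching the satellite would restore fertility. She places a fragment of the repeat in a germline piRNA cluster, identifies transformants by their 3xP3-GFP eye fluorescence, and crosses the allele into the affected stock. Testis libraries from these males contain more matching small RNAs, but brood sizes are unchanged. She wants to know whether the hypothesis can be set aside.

The customary test is to verify overexpression in marked transformants and then score them, but this can give a false negative. A strong marker promoter inside a heterochromatic cluster may change how its transcripts are made or routed, yielding small RNAs that appear in libraries yet do no work. Deeper sequencing and larger broods cannot exclude this. The essential remedy is to remove the marker and retest.

1. Flank the marker with loxP sites. Validate the insertion, cross to a Cre source, recover nonfluorescent chromosomes, and cross Cre out. Confirm by PCR that the marker is gone and the fragment remains. If the allele lacks loxP sites, edit the marker out or rebuild it.

2. Score parental, marked, and marker-free males in a matched background. The marker-free males decide the question.

3. Sequence testis small RNAs from those genotypes. Inspect the host cluster too, since insertion can reduce its output. An empty, marker-free insertion controls for this.

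4. Raise the RNAs independently from the native satellite. Kipferl knockout is a candidate, but count it only after replicated sequencing shows more of these small RNAs in testes of the assayed genotype. It affects other repeats and cannot stand alone.

5. Repeat in several affected stocks, checking whether each is short of the RNAs relative to a control with equal repeat copy number.

6. If you also score drive, use at least ten males per genotype and calculate D/(D + wN). Here D and N are each male's driver and non-driver offspring, and w is the driver to non-driver ratio from heterozygous mothers.

Rescue that appears only after excision, with agreement from the native locus, suggests masking by the marker. Continued failure despite elevated RNAs applies only to that dose and stock. Evidence for marker interference is narrow and its mechanism untested, so let step 2 show whether it affects your construct.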